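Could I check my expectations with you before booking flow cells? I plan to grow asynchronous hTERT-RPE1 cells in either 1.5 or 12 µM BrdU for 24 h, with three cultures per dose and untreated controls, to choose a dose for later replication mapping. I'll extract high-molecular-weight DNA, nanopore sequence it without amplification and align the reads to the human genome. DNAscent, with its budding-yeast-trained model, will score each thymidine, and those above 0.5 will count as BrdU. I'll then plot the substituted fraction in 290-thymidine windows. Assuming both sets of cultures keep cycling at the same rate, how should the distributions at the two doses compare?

Let's start with what the pore reads, which is a single strand. After 24 hours, roughly one RPE1 cycle, we have original strands without BrdU and new strands made in its presence. Equal cycling gives us the same proportion of new strands at both doses, roughly half or a little more. Dose sets how well BrdU competes with thymidine within them.

Could the yeast-trained caller distort that? It reads local current signals, and BrdU is chemically the same in both species. Human DNA does differ in base composition and CpG methylation, but our untreated controls share both and will reveal false calls. They won't reveal missed calls, which needn't cancel between doses because neighbouring BrdUs alter the signal. So our fractions may be biased, but erasing the effect of an eightfold dose difference would require severe compression of the caller's response, which is unlikely.

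We should also consider supply. Thymidine in the medium competes with BrdU, and dense cultures can deplete the low dose. Either would tend to lower or broaden the 1.5 µM peak without reversing the order.

So we expect two populations at each dose: a near-zero peak matching the controls, and a broader labelled peak holding a similar share of windows. The labelled peak should sit clearly higher at 12 µM, though probably much less than eightfold higher because incorporation saturates. At 1.5 µM it will lie closer to background. The comparison is suitable for choosing a dose, with the axis read as the called BrdU fraction.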